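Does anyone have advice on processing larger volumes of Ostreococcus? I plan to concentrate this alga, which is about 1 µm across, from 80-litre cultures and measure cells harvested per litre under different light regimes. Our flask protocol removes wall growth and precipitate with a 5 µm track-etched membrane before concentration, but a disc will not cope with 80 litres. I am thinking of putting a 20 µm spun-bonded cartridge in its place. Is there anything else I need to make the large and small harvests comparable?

The usual approach is to choose a rating far above the cell diameter and take passage for granted, but a twentyfold margin does not secure the yield. Cultured Synechococcus, which is the size of your alga, loses a third to a half of its cells with 20 µm cartridges, while nearly all get through a 5 µm track-etched membrane. The cells may be held inside the fibrous medium, or they may pass and then be damaged or lost during collection. If Ostreococcus suffers similarly, your large cultures will look less productive than your flasks.

Buying a pleated cartridge at 20 µm does not cure the Synechococcus loss. Going to 35 µm pleated polypropylene can raise recovery to around 90%, so begin there. For a different organism and perhaps a different manufacturer, I would want counts before trusting it.

1. Assemble the complete harvesting line with the 35 µm cartridge, including the pump, tubing and concentrator.

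2. Grow a batch you can spare, in your real medium and at full volume. Mix it well and measure its cell concentration by flow cytometry.

3. Set aside a measured portion for your usual membrane protocol. This shows how much you recover without a cartridge.

4. Pump the main batch through at the flow you intend to use, and finish the concentration as normal.

5. Count both final concentrates. For each route, multiply concentration by volume to get total cells, then divide cells recovered by cells put in. Use the final product, since sampling just after the filter would miss later losses.

6. Do the whole comparison two or three times.

If the cartridge is clearly behind, a coarser grade is the first thing to try, and another product is also worth a go. Recount after any change. Begin the light experiment once you have a cartridge that returns about the same fraction as the membrane.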